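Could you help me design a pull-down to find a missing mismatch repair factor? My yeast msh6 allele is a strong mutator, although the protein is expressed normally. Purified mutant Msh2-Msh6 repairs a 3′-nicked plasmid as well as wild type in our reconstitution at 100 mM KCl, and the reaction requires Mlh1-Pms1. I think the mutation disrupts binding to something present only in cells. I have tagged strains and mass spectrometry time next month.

Your search assumes that the mutant works properly with the known proteins, and one buffer cannot establish that. An endonuclease activation defect can be invisible at 100 mM KCl even when repair truly requires Mlh1-Pms1. Settle this before preparing samples.

First, work out your real KCl concentration as Σ(concentration × volume added)/reaction volume, including the protein stocks. Then set up mutant and wild type at totals of 100 and 140 mM, reducing the upper value if wild type suffers. At each total, measure both repair and thirty-minute nicking. For nicking, leave out Exo1, RPA and polymerase, and probe the nicked strand after running a denaturing gel. Do this at least three times, and divide the background-subtracted mutant signal by the background-subtracted wild-type signal.

If that ratio drops with added salt, weak Mlh1-Pms1 activation could explain your mutator without any new factor. If it holds, check sliding clamp formation, since nicking can survive its loss. The 140 mM value rests on little evidence, so consider going higher if wild type allows. Should the mutant pass these checks, comparing mutant, wild-type and untagged pull-downs becomes worthwhile.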